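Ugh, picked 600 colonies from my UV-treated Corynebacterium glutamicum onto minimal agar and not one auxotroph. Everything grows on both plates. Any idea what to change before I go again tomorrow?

My best bet is that you just need to enrich or screen more. Auxotrophs are often only 0.1 to 1% of UV survivors, and at the low end you'd find none in 600 about half the time. Before repeating everything, though, streak a known auxotroph on your minimal agar, or restreak a few patches thinly onto a second minimal plate. If the known auxotroph grows, or any restreaks fail, you have a nutrient or carryover problem.

For tomorrow, I'd change these, in this order:

- Add penicillin enrichment. Wash the recovered cells twice, starve them for a few hours in minimal medium without nitrogen, then restore nitrogen. Once growth resumes, add penicillin G for two or three doublings, wash, and plate on rich agar. Try 1, 10 and 100 U/ml and use one that kills about 99%.
- Measure the UV kill. Run a short exposure series on a thin, stirred suspension in saline with the lid off, aiming for 1 to 10% survival. Keep the cells dark afterwards as a precaution against photoreactivation.
- Let the mutations segregate. Grow survivors overnight in BHI at 30 °C before enriching, and vortex well, because this organism forms pairs and clumps in which one prototroph hides a mutant.
- Transfer fewer cells. Barely touch each colony, patch minimal first and rich second, and score at 24 and 48 hours, since heavy patches grow on carried-over nutrients.
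- Check the medium. CGXII with glucose, biotin, protocatechuate and purified agar works well, whereas any yeast extract or casamino acids will mask mutants.

Plate treated and untreated outgrowths on rifampicin too. A clear rise in resistant frequency tells you the mutagenesis worked before you spend another afternoon picking.

If enrichment proves fiddly, replica plate 3,000 to 5,000 colonies with velvet at 100 to 150 per plate. Either way, split the cells into several flasks straight after UV, because hits from one flask may be siblings.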